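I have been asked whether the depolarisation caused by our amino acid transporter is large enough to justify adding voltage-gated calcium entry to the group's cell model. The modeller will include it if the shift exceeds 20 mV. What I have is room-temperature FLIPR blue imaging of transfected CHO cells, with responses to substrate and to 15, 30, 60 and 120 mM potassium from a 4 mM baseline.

Above all, I must check the dye's apparent charge against −0.7. Its magnitude, |z|, is the slope of ln(F/F0) against ln(K/4), using background-subtracted fluorescence over baseline and a free intercept. Then ΔV = (25.4 mV/|z|) × ln(F/F0).

This Nernst calibration can land within roughly 10% of voltage clamp, provided potassium dominates the potential, which I cannot assume. Well below 0.6, my shift could be inflated twofold or more, so I would verify electrically before answering. At 1 or above, as borrowed Goldman-Hodgkin-Katz permeabilities can produce, I would suspect an underestimate.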